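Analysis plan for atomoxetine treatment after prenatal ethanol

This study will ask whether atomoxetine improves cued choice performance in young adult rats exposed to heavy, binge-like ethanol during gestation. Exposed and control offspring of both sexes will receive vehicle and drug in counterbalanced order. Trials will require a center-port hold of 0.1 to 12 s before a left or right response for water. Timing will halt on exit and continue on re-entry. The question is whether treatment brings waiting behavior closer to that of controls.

An early exit generates one of two records: a reward-port entry or a direct return to the center. Under these conditions, prenatal ethanol increases direct returns in at least one strain, most evidently at long holds, with no clear increase in entries. An analysis confined to entries would miss this baseline difference.

Pre-cue returns with no intervening reward-port entry will be termed hold breaks, as their origin in impulsivity or restlessness is unresolved. Breaks and premature entries will each be divided by trial count after post-error correction trials are removed. One outlier rule will govern both. Holds of up to 4 s and longer holds will be analyzed separately, as a convention fixed in advance.

Models will include exposure, drug, their interaction and sex, with rat nested within litter. Any claim of superior sensitivity will require a direct comparison of standardized exposure effects that accounts for litter.

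Treatment will be judged on hold breaks and premature entries as separate main outcomes, and both will be reported regardless of significance.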